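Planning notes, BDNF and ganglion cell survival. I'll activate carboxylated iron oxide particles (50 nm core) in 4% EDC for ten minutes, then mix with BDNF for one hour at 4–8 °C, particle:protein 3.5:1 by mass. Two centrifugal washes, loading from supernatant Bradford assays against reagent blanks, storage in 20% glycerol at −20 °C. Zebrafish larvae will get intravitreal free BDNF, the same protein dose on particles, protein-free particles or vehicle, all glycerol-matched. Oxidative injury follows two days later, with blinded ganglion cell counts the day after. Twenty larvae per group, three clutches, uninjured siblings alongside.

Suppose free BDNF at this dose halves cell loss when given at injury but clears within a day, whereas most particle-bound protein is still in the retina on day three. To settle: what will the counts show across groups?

I'll start with the timing. Free BDNF clears within a day, so it will have been gone for at least another day when the injury arrives. Could its survival signal outlast it? Signalling downstream of TrkB generally subsides within hours of ligand removal. Some transcriptional effects may linger, but I wouldn't expect them to preserve much of the original protection.

The particle-bound protein will still be there, so my main question is whether it remains active. EDC couples through amines in varied orientations, and any carried into the protein step can also crosslink BDNF. Some molecules will probably be damaged or have their receptor-binding surfaces hidden, and the Bradford assay cannot tell me how many.

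To abolish protection, though, I would need to lose most of the activity. BDNF is a compact, disulphide-stabilised dimer, the reaction is short and cold, and its many surface lysines offer attachment points that should leave a useful fraction accessible. TrkB is on the cell surface, so tethered protein can signal without being released. Even a partly active dose held in the retina throughout the injury should outperform one that has disappeared. I see coupling damage as a likely limit on potency, but an unlikely cause of outright failure.

I therefore expect the highest counts in uninjured siblings, and the full loss with vehicle or protein-free particles. Free BDNF should sit at or close to vehicle, while BDNF particles should preserve clearly more ganglion cells. If the retained active dose matches the effect of fresh BDNF, loss will be roughly halved. For illustration, if vehicle leaves 60% of the uninjured count, free BDNF and bare particles would also leave about 60%, and BDNF particles roughly 80%. That ordering is firmer than the exact size of the rescue.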